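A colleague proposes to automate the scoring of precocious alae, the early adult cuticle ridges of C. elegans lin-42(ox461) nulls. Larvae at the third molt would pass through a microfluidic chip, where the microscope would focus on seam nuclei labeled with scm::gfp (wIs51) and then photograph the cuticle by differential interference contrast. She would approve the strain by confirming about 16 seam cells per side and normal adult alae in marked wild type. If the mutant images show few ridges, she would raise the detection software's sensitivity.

The focusing marker needs to change before any software is tuned. Almost no ox461 animals carrying wIs51 make precocious alae, although essentially all unmarked ones do. The ridges themselves are missing, so a different instrument cannot recover them, and raising the sensitivity would invite it to call noise a ridge.

Neither proposed check addresses this. The marked null keeps its normal seam cell number, and wild type has no early alae that could be suppressed.

She should focus on elt-5::his-24::mCherry (gaIs233), which labels seam nuclei and leaves the frequency of early alae intact in this null. Choosing mlt-10::gfp (mgIs49) to keep the green filters would cost her about three quarters of the positive animals.

Larvae should come from sparse, well-fed OP50 cultures at 20°C and be staged by vulval invagination, since hunger can also suppress the defect and age is unreliable. A subtle influence of gaIs233 on ridge completeness remains possible, so fine measurements of ridge extent belong in unmarked animals. For automated counts of animals with alae, she should build the gaIs233 strain and move the autofocus to the red channel.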